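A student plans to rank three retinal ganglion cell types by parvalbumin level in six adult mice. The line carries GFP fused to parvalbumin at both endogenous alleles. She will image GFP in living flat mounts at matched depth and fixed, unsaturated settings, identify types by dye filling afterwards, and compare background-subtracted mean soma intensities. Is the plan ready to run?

The plan treats brightness as a measure of amount across unlike cells. That can fail when a probe has to find and bind its target, because the signal obtained per molecule may depend on the cell. Two parvalbumin antibodies can label the same ganglion cells, for instance, while one makes the large cells dim and the other makes them bright. The reason is unknown, and a ranking made by staining therefore needs an independent antibody.

Such a discrepancy, however, requires an antibody between the protein and the signal. Here each parvalbumin molecule is made with its own fluorophore attached. This also distinguishes the line from a Cre reporter, whose brightness follows a separate promoter.

The plan can run as written. She should average within each type in each mouse, compare types with mice as replicates, and report their relative levels of tagged parvalbumin.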